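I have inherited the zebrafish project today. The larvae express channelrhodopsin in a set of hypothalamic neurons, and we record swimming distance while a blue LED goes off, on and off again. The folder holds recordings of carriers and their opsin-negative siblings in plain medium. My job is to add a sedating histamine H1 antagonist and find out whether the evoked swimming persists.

Ordinarily I would dose only the carriers, but that assumes the drug leaves the larvae's own reaction to light unchanged. I don't know that for fish, and plain-medium recordings cannot tell me. I will therefore split both genotypes between antagonist and vehicle and illuminate them identically. For each larva, I'll take light-on minus baseline distance per minute. I can say the evoked swimming persists only if the mean change in dosed carriers exceeds that in dosed siblings, with a confidence interval for the difference above zero. A wide interval spanning zero leaves the question open.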